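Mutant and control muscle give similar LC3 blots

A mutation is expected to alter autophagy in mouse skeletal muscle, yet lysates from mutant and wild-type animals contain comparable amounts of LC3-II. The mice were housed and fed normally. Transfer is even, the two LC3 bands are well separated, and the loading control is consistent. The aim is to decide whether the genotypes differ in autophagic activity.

Measure LC3-II accumulation under colchicine, and verify the response in fed wild types before comparing genotypes. Formation and breakdown can change together while the resting level stays the same. Colchicine generally produces accumulation in fed animals and can uncover such differences without food withdrawal. This is not reproduced in every laboratory, and the cause is unsettled.

1. Run the wild-type check. Administer vehicle or 0.4 mg/kg colchicine intraperitoneally at hours 0 and 24, then remove the tibialis anterior at hour 48. Look for an unmistakable increase in normalized LC3-II.
2. Choose the design. If the increase appears and basal flux is the question, fed vehicle and colchicine groups of each genotype suffice. If it is missing, or induced flux matters, add the same groups fasted during treatment. Never escalate the drug to force a response, as 0.6 mg/kg is potentially lethal.
3. Secure specific approval for any fast. Two days without food can reduce weight by roughly 20% and trigger humane endpoints. With water freely available and frequent checks, find the briefest fast at which colchicine works. Prior use covers males aged four to five months, and weaker animals may not cope.
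4. Set numbers from the pilot variance, then dose on the same schedule. Groups of five are adequate only for large effects.
5. Put both genotypes on each membrane, load generously (100 µg per lane has worked), and divide LC3-II by the loading control.
6. Compute flux = mean with colchicine − mean with vehicle for every genotype and diet. Test genotype-by-colchicine interactions separately for fed and fasted mice.
7. Confirm differences by counting autophagic vesicles in electron micrographs, and check transcription with LC3 mRNA. Avoid depending on p62, which may increase with fasting.

When fed wild types fail to respond, record basal flux as unresolved, rather than zero or equal. A fasted difference demonstrates only altered induced flux. Myotubes exposed to 200 nM bafilomycin A1 for 3.5 hours offer another route to the basal question.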